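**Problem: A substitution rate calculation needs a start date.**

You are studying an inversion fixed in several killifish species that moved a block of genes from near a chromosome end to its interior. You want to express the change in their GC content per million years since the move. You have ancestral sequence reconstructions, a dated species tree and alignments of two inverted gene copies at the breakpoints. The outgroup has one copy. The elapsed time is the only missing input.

The usual shortcut is to divide by the age of the breakpoint copies, but they may predate the move, making the rate too low. An inversion breaking between tandem duplicates leaves the same inverted pair as staggered-break repair. This is too common to rule out by parsimony, and a single-copy outgroup may have diverged before the duplication.

**Fix:** Bracket the inversion between the carriers' common ancestor and their split from the closest noncarriers. Divide the GC change by both limits and report a range.

To narrow it, align both breakpoints with the uninverted region. Shared intergenic DNA and broken genes favor a simultaneous origin. Check a gene family tree and close noncarriers for an earlier tandem pair. Calculate T = K/(2r) from corrected neutral divergence K and a per-lineage killifish neutral rate r, excluding transposons. Use T as the elapsed time only when it fits the bracket and the structure supports staggered breaks. Otherwise it is an approximate maximum.

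**Caution:** Continued gene conversion invalidates that maximum, and ancestral polymorphism can make the inversion older than its bracket.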